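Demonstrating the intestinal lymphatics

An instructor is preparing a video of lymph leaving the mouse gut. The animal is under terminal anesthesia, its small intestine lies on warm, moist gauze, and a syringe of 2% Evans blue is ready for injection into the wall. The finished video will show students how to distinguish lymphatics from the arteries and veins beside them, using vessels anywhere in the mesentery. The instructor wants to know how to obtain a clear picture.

Evans blue suits this demonstration. It enters the lymphatics within minutes and makes these otherwise inconspicuous vessels easy to follow.

Tracer choice becomes more restrictive when a short intestinal segment must be assigned to its own node. At 2%, blue dye spreads along the gut, vessels and nodes, exaggerating the drainage territory. That task calls for Chinese calligraphy ink, which stays local and still drains, unlike India ink. Here, however, any mesenteric lymphatic will serve, and no segment is being assigned. Wider spread simply supplies more vessels to film.

Proceed with the prepared syringe. Fan out the mesentery without stretching it, focus the camera and begin recording. Hold a fine needle horizontally with its bevel upward, enter just beneath the serosa and deliver about 10 µl. Look for a small pocket in the wall, which confirms that the dye has not entered the lumen. Keep the tissue moist and film over the next few minutes, choosing a field where a blue lymphatic runs beside red blood vessels.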